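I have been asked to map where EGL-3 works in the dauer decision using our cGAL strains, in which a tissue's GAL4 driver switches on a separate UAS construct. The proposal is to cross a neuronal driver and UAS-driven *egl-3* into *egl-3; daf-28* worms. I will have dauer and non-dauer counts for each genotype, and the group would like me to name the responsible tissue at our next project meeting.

What would a successful cross tell me? It would show that this driver and effector together are enough. With direct promoter fusions in the same background, EGL-3 rescues well from neurons or intestine and partly from muscle, although INS-4 and INS-6 expression is detected only in neurons. GAL4 is another way of supplying enzyme artificially, so I should be prepared for the same behavior.

I cannot assume it, though. The broad rescue isn't established at native enzyme levels, and results are mixed across labs, with other phenotypes rescued completely from one cell group and not from another. My main job is therefore to compare drivers.

1. I will keep the *daf-28* loss-of-function background and work at 25°C, since *egl-3* alone won't reveal the defect. My conclusions will apply to that background.
2. I will use neuronal, intestinal and muscle drivers separately, treating muscle as a real test whose answer I don't know.
3. I will put a co-transcribed fluorescent reporter in the effector and confirm expression with every driver.
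4. I will score two or three lines per tissue against non-transgenic siblings. Driver-only and effector-only animals will show whether either component changes dauer entry by itself.
5. If only the neuronal driver rescues, I will call neurons the candidate site. If others rescue too, I will list each combination as sufficient.

I must resist writing "secreted" if the gut driver works. These counts won't explain the rescue, and a driver could have neuronal activity too faint for my reporter to show.

The group's real question needs native EGL-3 removed from each candidate tissue, with single-copy rescue alongside. That is a sensible first attempt, although it isn't an established method for this assay. If one removal does nothing, another source might be compensating.

I will start all three crosses now, present the outcome as sufficiency, and propose removal as the next stage.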